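A virus-free influenza assay measures competition between two reporter genes by comparing their output together with their output alone. Adding extra polymerase, the copying enzyme, can improve the weaker reporter's score while reducing its actual output, because its solo reference falls too. A partner protein possibly runs short. Any relative score can look healthy when its benchmark sinks.

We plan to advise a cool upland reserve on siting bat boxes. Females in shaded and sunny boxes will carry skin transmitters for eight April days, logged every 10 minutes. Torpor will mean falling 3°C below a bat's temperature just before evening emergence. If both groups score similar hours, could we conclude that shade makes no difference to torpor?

This benchmark also comes from a subject experiencing the condition under test, so the two can decline together and conceal the effect.

| Reporter assay | Box survey |
|---|---|
| Extra polymerase | Shade |
| Falling output | Cooling skin |
| Solo reference also falls | Pre-emergence skin may also be cold |
| Apparent rescue | Apparently normal temperature |

We could not draw that conclusion. If shaded bats have colder anchors, more of their torpor will go uncounted, and a real difference could vanish.

At cool sites, bats can stay cold for days and even leave with cold skin, so both the commonest reading and the pre-emergence reading can hide torpor. Pool each bat's valid readings and try its 80th percentile minus 3°C, a workable but unvalidated cutoff. Plot that percentile on the trace to confirm that it lies among warm readings, which requires more than about a fifth to be warm. Where it doesn't, report durations as lower bounds.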